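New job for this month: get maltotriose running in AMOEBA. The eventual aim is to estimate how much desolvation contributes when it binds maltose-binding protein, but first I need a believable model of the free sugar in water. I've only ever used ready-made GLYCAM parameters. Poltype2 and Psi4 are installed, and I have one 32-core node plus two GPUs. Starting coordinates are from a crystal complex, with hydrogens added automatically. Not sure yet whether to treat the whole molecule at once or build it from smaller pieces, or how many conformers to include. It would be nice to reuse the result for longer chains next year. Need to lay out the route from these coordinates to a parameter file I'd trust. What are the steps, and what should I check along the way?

Build it from fragments, sharing atom types so the middle residue can repeat in longer chains.

- Check stereochemistry, hydrogens and 4C1 chairs, and prepare both reducing-end anomers.
- Run Poltype2 on both glucose anomers and methyl alpha-maltoside. Fit multipoles to MP2/aug-cc-pVTZ potentials (a smaller basis if necessary) across five to ten conformers, including exposed hydroxyls.
- For this dilute sugar, keep full oxygen quadrupoles, undoing any default 0.7 scaling. That small-alcohol correction weakens hydration and can understate desolvation costs. Check glucose's hydration free energy against experiment (about -25.5 kcal/mol, though uncertain).
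- Keep standard van der Waals parameters and polarizabilities. Fit hydroxyl, hydroxymethyl and glycosidic torsions using 30° scans, aiming for 1 kcal/mol on withheld conformers.
- Assemble maltotriose, checking polarization groups and that the repeating residue is neutral.
- Run three 100 ns replicas per anomer in 45 Å boxes, comparing puckers, rotamers and linkage couplings with NMR and GLYCAM.

Save whole-molecule QM for spot checks. If linkage populations disagree, refit against a two-dimensional phi/psi scan.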